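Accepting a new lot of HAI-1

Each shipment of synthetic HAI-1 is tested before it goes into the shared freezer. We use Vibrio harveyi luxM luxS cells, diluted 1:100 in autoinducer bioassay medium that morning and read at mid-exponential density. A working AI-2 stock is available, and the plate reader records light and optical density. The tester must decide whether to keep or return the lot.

Judge the lot by whether it boosts a low dose of AI-2. Requiring bright wells from HAI-1 alone would reject good material.

1. Confirm that the vial contains D-HAI-1, because the L-isomer is essentially inactive.
2. Prepare replicate wells with vehicle, 0.1 µM HAI-1, 0.25 µM AI-2, and both. Low AI-2 leaves room to see an increase.
3. Expect HAI-1 alone to reach only about 0.1% of the AI-2 light. These young cells should have made little CAI-1, and their unoccupied receptors keep the shared relay phosphorylated.
4. Divide blank-corrected light by optical density to get R, which allows for growth differences. Accept the lot if R(both) reproducibly exceeds R(HAI-1) + R(AI-2) − R(vehicle). Look for about twice the AI-2 value.
5. Never set the pass mark from overnight plates. Their brightness may depend on CAI-1 that the cells have accumulated by then.
6. Verify this test with a trusted lot, read both early and late, before returning a shipment. Other laboratories report varying behaviour, and these sizes may not fit our conditions.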